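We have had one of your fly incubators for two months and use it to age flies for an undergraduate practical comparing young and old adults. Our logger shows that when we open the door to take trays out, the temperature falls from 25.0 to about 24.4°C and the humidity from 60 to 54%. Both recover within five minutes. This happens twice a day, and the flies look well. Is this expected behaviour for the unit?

Yes, that is normal. Opening the door lets in room air, and recovery within five minutes shows that the unit is controlling properly. A brief dip of 0.6°C and six points of humidity is even smaller inside the vials and will not affect your comparison of young and old flies, so nothing needs adjusting.

A few habits will keep it running well:

- Keep trays clear of the vents so that air circulates evenly.
- Top up the humidifier supply with the type of water specified in the manual.
- Save a typical day's logger trace as a baseline.

If recovery ever becomes much slower, or readings drift with the door shut, check the door seal and water level first, then send us the trace if it persists.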